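Photocatalyst screens aim to identify the best light-driven catalyst for labelling proteins. A solvent rich in DMSO is often chosen so that iridium complexes dissolve. However, a rival catalyst, deazaflavin, oxidises DMSO and consequently decomposes faster, so it looks poorer than in aqueous buffer. In general, a common medium favours whichever candidate it suits best.

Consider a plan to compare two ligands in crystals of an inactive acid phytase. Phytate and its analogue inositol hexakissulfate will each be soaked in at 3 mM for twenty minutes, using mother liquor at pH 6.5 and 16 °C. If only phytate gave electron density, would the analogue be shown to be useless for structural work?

The mother liquor corresponds to the shared solvent, and the analogue to deazaflavin. Here, however, the penalty falls on binding, and the variable to change is pH. The analogue's potency can drop about a hundredfold from pH 3.0 to 5.5, possibly because nearby carboxylates must be protonated to accept its sulfates. An empty site at 6.5 could therefore get a useful ligand discarded.

Using active enzyme, determine IC50 at several pH values with substrate fixed. Soak at the most inhibitory value the crystals withstand, in fresh, strong buffer, such as 0.6 M glycine at pH 3.0. Supply ligand near its solubility limit, around 9 mM, and maintain all three conditions through cryoprotection.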